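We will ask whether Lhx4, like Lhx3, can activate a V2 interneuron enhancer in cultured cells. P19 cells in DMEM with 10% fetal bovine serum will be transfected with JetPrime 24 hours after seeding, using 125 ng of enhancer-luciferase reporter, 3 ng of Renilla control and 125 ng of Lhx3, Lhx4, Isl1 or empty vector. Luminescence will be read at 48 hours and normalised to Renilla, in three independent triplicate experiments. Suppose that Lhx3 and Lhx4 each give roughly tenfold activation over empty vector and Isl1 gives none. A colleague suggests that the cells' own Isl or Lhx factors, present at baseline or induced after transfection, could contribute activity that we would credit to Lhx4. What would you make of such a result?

Let's imagine we've wrongly credited Lhx4 and ask how our controls could have missed it. Whatever Isl or Lhx activity the cells have at baseline is also in the empty-vector wells, as is anything induced by transfection itself, so it is already in our denominator. To fool us, the extra activity would have to appear specifically when we add Lhx4.

Could Lhx4 switch on endogenous Lhx3, which then does the work? Our controls wouldn't see that. But we would need enough Lhx3 within 48 hours to match the effect of directly overexpressing it, in P19 cells kept in serum without neural induction. That is a lot to ask, particularly when Lhx4 has a very similar homeodomain and should recognise the same sites. Endogenous Isl1 is a weaker candidate still. Adding it does nothing, and its partnership with Lhx3 favours motor neuron enhancers over V2 enhancers. Lhx4 may well use the cells' Ldb cofactors, but that is how these proteins normally work.

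We could also be misled by the normaliser, if both Lhx proteins suppressed Renilla. To create the whole effect, though, they would have to lower it about tenfold while leaving firefly untouched. Modest shifts are plausible, but a collapse of that size is unlikely and would be obvious in the raw readings we already collect.

So we would take the result at face value: Lhx4, like Lhx3, activates this V2 enhancer reporter in P19 cells, and Isl1 alone does not. The colleague's suggestion doesn't overturn that. If we later wanted to claim direct binding, we would mutate the enhancer sites or the Lhx4 homeodomain, and a claim of equal potency would need protein levels and a dose series. The question we asked needs neither.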